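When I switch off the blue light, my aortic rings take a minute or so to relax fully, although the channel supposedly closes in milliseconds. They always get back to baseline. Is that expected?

Yes, a minute or so is normal for aorta, and a full return to baseline is what you want to see. ChR2 closes within tens of milliseconds, but that only removes the trigger. The cells still have to repolarize, pump calcium out of the cytosol and dephosphorylate myosin, and the cross-bridges in a tonic muscle like aorta detach slowly. You see a similar lag after washing out KCl.

Leave about three to five minutes between stimuli and keep that interval fixed, so that both the muscle and the channel start from the same state each time. If you want a number to track, use the time to half relaxation, which is easier to read than the end of the tail. I'd only look into it if that time lengthens steadily through a session or the baseline starts creeping up.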